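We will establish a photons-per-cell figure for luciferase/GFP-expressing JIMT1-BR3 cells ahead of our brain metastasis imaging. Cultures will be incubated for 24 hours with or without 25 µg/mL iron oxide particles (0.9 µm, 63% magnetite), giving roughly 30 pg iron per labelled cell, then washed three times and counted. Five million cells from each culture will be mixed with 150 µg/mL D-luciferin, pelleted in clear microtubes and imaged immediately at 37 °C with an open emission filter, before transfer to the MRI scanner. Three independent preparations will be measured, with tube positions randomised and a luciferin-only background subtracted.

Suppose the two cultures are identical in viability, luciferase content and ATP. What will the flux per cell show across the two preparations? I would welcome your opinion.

With viability, enzyme and ATP equal, the question is how much light escapes each tube. Magnetite absorbs strongly across the luciferase emission band. A single labelled cell intercepts little of its own light, but in a pellet each photon must pass many neighbours.

Five million cells at 30 pg each contain 150 µg of iron. In a pellet of roughly 10–20 µL, that is about 10 mg/mL, enough to make it dark brown. A rough estimate puts the absorption length at a few tenths of a millimetre or less, against a pellet depth of about 2 mm, and scattering lengthens the path further. Mainly the outer layer of labelled cells will be seen, whereas light escapes an unlabelled pellet fairly well. Neither randomised positions nor background subtraction corrects this.

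Packed cells also deplete oxygen quickly, which lowers luciferase output. This affects both pellets and could narrow the gap by favouring surface emission, but it is unlikely to erase it. It also makes even the unlabelled pellet a poor absolute standard.

The labelled cells will therefore show reproducibly lower flux per cell, probably by severalfold, despite identical biology. This should not be read as toxicity or carried into the brain as a correction factor, since scattered cells and growing metastases contain far less concentrated iron. The photons-per-cell figure is better obtained from a dilution series in thin suspension or monolayer, where the cultures should nearly agree, with pelleting for MRI afterwards. Brain measurements will still need their own allowance for tissue attenuation.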